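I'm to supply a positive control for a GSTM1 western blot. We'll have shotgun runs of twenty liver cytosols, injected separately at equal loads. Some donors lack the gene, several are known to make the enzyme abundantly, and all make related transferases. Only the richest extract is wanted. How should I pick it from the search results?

I'll be looking for one protein among near relatives, in a set that includes true negatives. Such negatives can yield several unique peptides, possibly through carryover or misassignment. If I were classifying every donor, a two-peptide rule could create false carriers, and I'd need both coverage of the distinguishable sequence and peptide abundance to sort them out.

That error only matters when a trace can decide the outcome, though. Background peptides are far weaker than those of a clear positive, and this set contains abundant producers. A false carrier might get onto my list, but it would sit near the bottom.

I'll apply the ordinary two-peptide filter, rank the extracts by spectral counts of GSTM1's unique peptides, and take the top one.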